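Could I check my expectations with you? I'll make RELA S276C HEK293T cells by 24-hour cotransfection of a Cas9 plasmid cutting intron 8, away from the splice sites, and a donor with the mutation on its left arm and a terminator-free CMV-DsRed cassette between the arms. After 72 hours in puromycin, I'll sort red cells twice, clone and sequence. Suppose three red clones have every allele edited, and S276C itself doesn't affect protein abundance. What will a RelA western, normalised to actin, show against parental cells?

Your western will report how much RelA of a given size accumulates, and an ordinary total-RelA antibody should see S276C and wild type alike. Since the substitution doesn't affect abundance, the question is whether the cassette left in intron 8 reduces the supply of correctly spliced message. With every allele edited, there would be no untouched copy to mask that.

The usual way an intronic marker damages its host is by ending the transcript at its polyadenylation signal or capturing it with a splice acceptor. Your cassette has no terminator, no splice trap is described, and the native splice sites are left intact. Polymerase should read through it, and the cassette should be removed with the intron. Cryptic splicing or interference from CMV remains possible, but it would need to divert roughly a third or more of the output to show convincingly on a western. An extra kilobase or two of intron is usually tolerated, so I wouldn't expect a loss that large.

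I also considered whether CMV-driven transcripts could supply a misleading band. If the cassette faces the same way as RELA, they could run into the downstream exons, but translation should end at the DsRed stop codon. They also lack the first eight exons, so they cannot make full-length RelA and conceal a loss. They could inflate a qPCR signal from downstream exons, but real disruption would still appear on your blot as a weaker 65 kDa band, perhaps with a shorter product detectable by an N-terminal antibody.

I would expect all three clones to show RelA at about 65 kDa, with an actin-normalised intensity close to that of parental cells, allowing for ordinary clonal variation. The mutant will look like wild type on this blot, so your sequencing remains the evidence for the edit.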